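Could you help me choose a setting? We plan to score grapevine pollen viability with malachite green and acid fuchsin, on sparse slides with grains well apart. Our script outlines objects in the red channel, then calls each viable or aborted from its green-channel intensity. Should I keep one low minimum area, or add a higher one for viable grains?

Touching grains are the usual concern, but your sparse slides take care of that.

More interesting is that software decides what a grain is from its outline. Any unrelated object of similar shape can then join the tally, provided that it shows in the image being searched.

Some cultivars have such objects: small fuchsin-stained blobs, probably expelled cytoplasm, visible in green but not red. When the channels are counted independently, these inflate viability, and green needs its own minimum just below the smallest viable grain.

Your script, however, searches only red. A blob never receives an outline, so it cannot become an extra viable grain. Keep your single minimum, set below the smallest aborted grains, and score about 1,000 grains per sample.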